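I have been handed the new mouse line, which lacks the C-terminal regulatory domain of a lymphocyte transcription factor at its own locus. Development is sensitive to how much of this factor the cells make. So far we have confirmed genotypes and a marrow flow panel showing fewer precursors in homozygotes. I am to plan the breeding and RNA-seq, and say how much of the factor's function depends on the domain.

Nobody has stained for the factor itself. If this domain helps repress its own gene, homozygotes could carry two or three times the normal protein, and that surplus could soften even the obvious defect we see.

So I need to import a null allele now. Crossing Δ/+ with +/− gives me Δ/−, +/−, Δ/+ and +/+ littermates. I will intercross Δ/+ for Δ/Δ and add a complete-loss reference, conditional if nulls die.

Before sequencing, I will stain stage-matched cells with an antibody against a retained region and calculate R = (mutant − null)/(wild type − null) from geometric mean fluorescence. Whichever of Δ/Δ and Δ/− lies nearest one becomes my main comparison against +/+. At twofold overexpression or more, that will probably be Δ/−.

I will phenotype both. Less protein and a worse defect in Δ/−, with +/− near normal, would support compensation. If Δ/− still overexpresses, I may still be underestimating the domain. The evidence for all this comes from one factor, so my own staining has to decide.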